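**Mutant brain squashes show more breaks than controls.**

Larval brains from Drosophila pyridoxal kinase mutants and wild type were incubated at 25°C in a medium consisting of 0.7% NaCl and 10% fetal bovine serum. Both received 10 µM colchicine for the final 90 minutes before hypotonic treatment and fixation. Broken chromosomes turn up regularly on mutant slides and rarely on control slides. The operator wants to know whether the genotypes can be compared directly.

**Assessment.** A direct comparison is appropriate. Unequal arrest becomes a concern when these mutant brains are incubated with 1% glucose, which lets a large minority of mitotic cells keep their spindles in colchicine. Tyrosine is then included to improve depolymerization. This medium contained only saline and serum. Without added sugar, both genotypes lose their spindles normally, so tyrosine is unnecessary.

**Action.** Keep the protocol and score the existing slides. Aim for 800 metaphases per genotype, drawn from eight or more brains. For each brain, divide the number of aberrations by the number of metaphases and multiply by 100. Compare the genotypes using brains as the replicates. If any chromosomes are too fragmented for individual breaks to be counted, give the percentage of cells with aberrations for both genotypes.

**Interpretation.** These mutants are deficient in pyridoxal phosphate and suffer chromosome breakage even without a sugar challenge. Expect several aberrations per hundred mutant cells and fewer than one per hundred wild-type cells. Report the excess as the mutant's baseline phenotype.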